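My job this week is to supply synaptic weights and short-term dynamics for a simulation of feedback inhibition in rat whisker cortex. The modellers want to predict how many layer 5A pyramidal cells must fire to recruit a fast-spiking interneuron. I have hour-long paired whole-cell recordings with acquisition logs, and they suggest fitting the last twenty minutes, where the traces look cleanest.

These traces come from pyramidal cells steadily exchanging their contents with a pipette. In layer 5A that apparently raises release, even without chelator, so late fits could give nearly double the weight, too few failures and excess depression. I will fit the first ten minutes after pyramidal break-in, probably nearer the intact state, and supply plateau fits separately. To check the source, I will request recordings replacing each partner separately after 45 minutes, to see which restarts growth. I will not transfer any correction to layer 2/3, where this connection stays stable.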